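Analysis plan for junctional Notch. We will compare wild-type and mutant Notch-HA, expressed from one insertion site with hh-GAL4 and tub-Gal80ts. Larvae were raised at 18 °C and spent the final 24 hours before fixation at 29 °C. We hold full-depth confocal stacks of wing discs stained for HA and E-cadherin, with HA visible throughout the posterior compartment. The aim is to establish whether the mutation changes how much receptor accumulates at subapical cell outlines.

Induction lasting only about two hours would require a cell-by-cell search, because labelling is then scattered and new Notch is still in perinuclear endoplasmic reticulum. These larvae were induced for 24 hours, which is ample for compartment-wide expression and junctional accumulation, so the standard analysis applies. We will outline junctions using E-cadherin, measure mean posterior HA intensity along them, and subtract the corresponding anterior background. Genotypes will be compared at identical imaging settings, with each larva as one replicate. Differences will be interpreted as changes in accumulated receptor.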